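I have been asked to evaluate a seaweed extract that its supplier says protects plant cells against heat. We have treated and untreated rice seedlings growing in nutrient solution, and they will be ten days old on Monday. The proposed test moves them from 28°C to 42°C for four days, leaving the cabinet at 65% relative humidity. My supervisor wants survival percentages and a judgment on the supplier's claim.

What else could make this extract look good? If it merely closes stomata, it might save seedlings from drying out. Their roots are submerged, but their leaves can still lose water faster than the roots deliver it. One cabinet setting would not let me tell that apart from cellular protection.

First I will work out the drying demand. Vapor pressure deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. The proposed move takes it from 1.3 to 2.9 without anyone touching the humidity dial.

The essential change is to heat treated and untreated plants at both 65% and near saturation, topping up the solution daily. I expect the humid groups to fare better, even with little evaporative cooling. I will pilot three and four days so that survival is neither zero nor complete, then run three independent experiments with about 50 seedlings per group and score after ten days of recovery.

From spare plants I will sample leaves for at least 36 hours, since differences may need a day to emerge. Each sample gets weighed fresh, after overnight soaking, and after drying. Relative water content is 100 × (fresh − dry)/(turgid − dry). I also need stomatal conductance and density.

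Then I will compare the extract's benefit across humidities. If it shrinks near saturation, water saving probably contributes. If some persists, additional protection is plausible, and I will check heat shock protein induction within the first half hour of heating.

Throughout, I will log leaf and solution temperatures. If plants in drier air are no hotter, yet lose more water and die more often, dehydration probably outweighs cooling.

My expectation rests on a single japonica background without leaf temperature data, so I must establish the effect in our seedlings. My verdict will not extend to field use.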